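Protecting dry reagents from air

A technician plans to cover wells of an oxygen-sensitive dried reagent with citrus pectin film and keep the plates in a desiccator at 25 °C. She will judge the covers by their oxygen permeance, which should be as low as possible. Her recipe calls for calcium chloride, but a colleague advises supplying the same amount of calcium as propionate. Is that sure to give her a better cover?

If she keeps chloride, she risks admitting more oxygen than necessary, and tuning its dose will never reveal the effect of the anion. Yes, the substitution works for the one citrus pectin in which it is established: at 25 °C and zero humidity, propionate films pass less oxygen, as do acetate films. Success with her own material is not guaranteed, because findings are mixed across laboratories. Her dry storage does suit the method, whose benefit cannot be assumed in moist conditions or with glycerol.

She should use 1.9 mmol of calcium for each 3.0 g of pectin, weighing out 354 mg of anhydrous propionate. This is dissolved in 25 mL of water and stirred briskly into the pectin solution at 75 °C for half an hour before cooling and casting.

A minimum of four independent films should be set against four equimolar chloride controls at the desiccator's humidity, with each permeance multiplied by thickness. A disappointing result calls for ruling out film damage, leaks and the detection limit before she resumes using chloride. If propionate comes out lower by more than the replicates vary, she should cover her plates with it.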